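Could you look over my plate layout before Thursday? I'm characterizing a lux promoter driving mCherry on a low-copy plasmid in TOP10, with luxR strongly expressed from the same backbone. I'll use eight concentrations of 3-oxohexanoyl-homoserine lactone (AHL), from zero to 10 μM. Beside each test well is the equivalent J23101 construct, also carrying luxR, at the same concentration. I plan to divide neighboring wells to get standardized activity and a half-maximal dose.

Keep the wells, but change the division. LuxR plus AHL can turn J23101 down, somewhat even at 10 nM and possibly severalfold near the top of your range. Dividing neighbors would then exaggerate your maximum and could shift the half-maximal dose, because the error changes along the curve.

First, equalize solvent across the plate and replicate the zero-AHL reference well, since every result will depend on it. Leave luxR in that strain to match the cassette's burden.

Next, remove background from fluorescence F and optical density OD, then take the exponential-phase mean of S = (dF/dt)/OD. Your activity in Relative Promoter Units is S(test at a given dose)/S(J23101 at zero AHL). Fit the curve to those values and state which reference you used.

Finally, treat the AHL-exposed references as a diagnostic. Add J23101 without luxR and PlacIQ with luxR, each at zero and 10 μM. If only J23101 with luxR drops, the repression is specific. If PlacIQ drops too, suspect something global. This effect has had little testing, so don't borrow a correction factor.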